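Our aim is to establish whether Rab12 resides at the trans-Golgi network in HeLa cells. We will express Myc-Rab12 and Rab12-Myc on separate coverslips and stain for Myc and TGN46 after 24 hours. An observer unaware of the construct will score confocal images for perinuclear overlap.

We will score cells emptied of cytosol before fixation, since both constructs produce soluble protein that veils Golgi staining. Live coverslips will pass through two cold buffer washes, digitonin in buffer (40 µg/mL, 5 minutes, on ice), one wash, 5× buffer (5 minutes), one wash and finally paraformaldehyde. The buffer comprises 20 mM HEPES at pH 7.2, 110 mM potassium acetate and 2 mM magnesium acetate.

Experience elsewhere is inconsistent, so before scoring we will verify against directly fixed coverslips that the haze clears and TGN46 remains undistorted.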